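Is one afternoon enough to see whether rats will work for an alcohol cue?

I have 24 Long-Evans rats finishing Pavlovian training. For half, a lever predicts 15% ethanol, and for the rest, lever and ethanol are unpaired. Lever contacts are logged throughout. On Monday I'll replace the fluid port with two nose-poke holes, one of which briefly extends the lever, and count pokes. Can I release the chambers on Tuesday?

Best answer: Keep them through Thursday and test daily without ethanol. Monday can miss conditioned reinforcement, which may surface only in some later sessions, and only in sign-trackers (rats that engaged the lever during training). Compare active minus inactive pokes between groups, analyzing all sessions together, with a planned comparison of sign-trackers against other paired rats.

Exploration of the new holes is an unproven explanation, and brief habituation won't guarantee an effect on Monday. Labs differ: the delay comes from one laboratory's ethanol work, while food cues elsewhere commonly work in one session with no habituation described. Check your own time course.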